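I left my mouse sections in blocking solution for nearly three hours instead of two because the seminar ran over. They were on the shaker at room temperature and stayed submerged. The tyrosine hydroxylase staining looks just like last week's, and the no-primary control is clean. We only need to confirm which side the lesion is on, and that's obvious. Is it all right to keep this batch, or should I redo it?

Keep the batch. Three hours of blocking at room temperature is well within what sections tolerate, and yours stayed submerged throughout. At worst, longer blocking might slightly weaken the signal, but your staining matches last week's, the no-primary control is clean, and the lesioned side is obvious.

Note the actual blocking time in your notebook and go ahead with recording the lesion side.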